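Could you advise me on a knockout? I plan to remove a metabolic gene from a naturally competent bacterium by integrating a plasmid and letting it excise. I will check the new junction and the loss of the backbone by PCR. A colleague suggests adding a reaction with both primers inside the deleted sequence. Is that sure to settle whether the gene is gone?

No, but try it first. A clone can keep a copy elsewhere in its genome and pass both your checks. The evidence is only a passing observation in Bacillus subtilis, so treat this as a risk for your organism. Choose internal primers that avoid paralogs, run parental DNA and no-template controls, and amplify an unrelated locus from each clone. A band could also reflect contamination or leftover parental cells, so restreak positives, retest fresh DNA and discard those that stay positive. Accept clones that pass your two checks and give no internal product with working controls.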